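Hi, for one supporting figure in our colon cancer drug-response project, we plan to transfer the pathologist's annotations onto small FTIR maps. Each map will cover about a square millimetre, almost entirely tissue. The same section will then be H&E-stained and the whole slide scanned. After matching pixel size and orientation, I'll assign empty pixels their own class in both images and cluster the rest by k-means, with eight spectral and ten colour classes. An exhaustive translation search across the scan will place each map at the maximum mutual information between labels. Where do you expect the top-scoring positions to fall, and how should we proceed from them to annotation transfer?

We are imaging the same section twice, so a true match exists, and with scale and orientation fixed, staining distortion over a millimetre should be modest. An exhaustive search also cannot get trapped at a local optimum. What we still need is for the true position to have the highest score.

Mutual information rewards any predictable relationship between labels, whatever they mean. At the true position, that relationship may be fairly weak. Spectral clusters often form broad domains of tumour, stroma or muscle, while colour clusters separate nuclei, cytoplasm and staining intensities that recur across those domains. Knowing the spectral class may therefore tell us little about a pixel's colour class.

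Now we slide the map onto bare glass. The H&E label is constant, so the score is zero and we are safe. But suppose we stop halfway, with a tissue edge roughly following a boundary between spectral domains. Some spectral classes now predict "empty" almost perfectly, and the others predict "tissue". That split alone can contribute up to one bit, which could beat the correct match. Nothing penalizes placing measured tissue on glass, and having almost no empty pixels in the map does not prevent it. A whole slide offers many margins, tears and lumens at which to find such a fit.

There is thus a substantial risk that the top positions will straddle tissue edges or holes, and we should change the search before transferring anything. Since each map is almost entirely tissue, we should admit only positions where nearly all its tissue lands on H&E tissue, and score only those tissue pairs. The coverage requirement also stops tiny overlaps from producing inflated scores. We then transfer the annotations once an overlay confirms that glands or vessels line up at the winning position.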